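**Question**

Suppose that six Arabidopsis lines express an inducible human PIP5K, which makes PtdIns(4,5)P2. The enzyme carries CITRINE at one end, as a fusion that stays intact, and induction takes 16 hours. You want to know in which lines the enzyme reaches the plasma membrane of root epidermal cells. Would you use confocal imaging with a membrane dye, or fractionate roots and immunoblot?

**Model answer**

Sorting lines by membrane fluorescence resembles a risky screen, in which a signal appears only if a second molecule responds to the activity. Real positives vanish when it doesn't. Thus the separate lipid sensor PH(PLC) can stay cytosolic in these roots despite a huge rise in PtdIns(4,5)P2.

That error needs an intermediary between the thing sought and the light recorded, and here there is none. The enzyme's position is the question, and the fluorophore is covalently attached to it.

Choose imaging, which also distinguishes the epidermis from the tissues that fractionation would mix with it. Stain briefly with FM4-64, image before much dye is internalised, and draw intensity profiles across cell edges. Select lines in which CITRINE peaks together with the dye.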